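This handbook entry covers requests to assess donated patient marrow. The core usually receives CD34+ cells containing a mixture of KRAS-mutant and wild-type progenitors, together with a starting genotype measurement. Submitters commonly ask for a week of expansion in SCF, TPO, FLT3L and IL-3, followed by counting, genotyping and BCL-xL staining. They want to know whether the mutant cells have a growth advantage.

1. Split the sample equally among SCF plus FLT3L, SCF plus FLT3L plus IL-3, and the requested cocktail. One medium can mislead: heterozygous KRAS(G13C) progenitors made from iPSCs outdo wild type in cycling and survival with the first pair, yet give lower yields with IL-3.
2. Count on days zero and seven, multiplying viable events by beads added and dividing by bead events. Beads correct for how much of each tube was acquired.
3. Multiply each total by each genotype's cell fraction, then divide mutant fold expansion by wild-type fold expansion. This allows for unequal starting numbers. Look for a ratio that drops below one with IL-3.
4. Assay EdU and Annexin V/7-AAD, by genotype where possible, and include dying cells when scoring death. High BCL-xL among the remaining cells does not mean that fewer died.
5. Repeat before reporting, and name the medium beside every result. Experience across labs is mixed, and primary marrow may show no genotype difference, so verify the direction in your own samples.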